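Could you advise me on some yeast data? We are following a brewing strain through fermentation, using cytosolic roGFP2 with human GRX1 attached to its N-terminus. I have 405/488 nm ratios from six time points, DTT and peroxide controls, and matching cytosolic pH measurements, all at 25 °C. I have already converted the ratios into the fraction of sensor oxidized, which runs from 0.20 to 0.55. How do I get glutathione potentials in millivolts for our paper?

Use the fusion's own midpoint, about −290 mV, in place of the customary −280 mV for roGFP2. Glutaredoxin cannot move an equilibrium by catalysis, but attaching it changes the sensor protein and can lower its midpoint. Borrowing −280 mV would make every time point about 10 mV too oxidizing. With OxD as your oxidized fraction, calculate E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), and report the midpoint and pH. The evidence for this shift is limited, so check it by titrating free and fused proteins side by side in DTT redox buffers.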